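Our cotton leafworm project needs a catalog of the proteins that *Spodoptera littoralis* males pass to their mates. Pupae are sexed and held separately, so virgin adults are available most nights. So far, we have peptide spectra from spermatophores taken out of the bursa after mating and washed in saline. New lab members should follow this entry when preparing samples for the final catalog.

A spermatophore extract contains proteins from whatever the spermatophore touched as it formed, and ordinary spectra do not reveal which sex made them. Washing may not clear bursal secretions, while deleting all proteins seen in females also deletes shared male products. It is better to limit contact in the first place. In the related *S. exigua*, a male deprived of his mate five minutes into copulation still builds a complete spermatophore. Whether our species does so needs testing.

1. **Start with a few virgin pairs after lights-off.** Watch continuously so that you know when each one joins.
2. **Gently part each pair at five minutes and take the female away.** Pulling hard can injure his genitalia. The interval comes from *S. exigua* and may need adjusting.
3. **Leave the living male in a clean cup and record when the spermatophore stops growing.** There is no established waiting time.
4. **Check its bulb, neck and contents against a fresh, naturally formed one.** This decides the route. If males do not finish, dissect females immediately after normal matings and describe the proteins' origin as provisional.
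5. **If males do finish, collect the main series this way.** Use clean forceps and keep only whole, undamaged specimens, since incomplete ones could skew the catalog.
6. **Snap-freeze each one promptly, on the same schedule, and put protease inhibitors in the extraction buffer.** In *S. exigua*, at least one protein is cut even in external spermatophores, apparently by the male's own enzymes.
7. **Use a semi-tryptic search.** It recovers peptides from proteins cut before digestion.
8. **Run natural spermatophores and virgin tracts from each sex alongside, including male accessory glands.** Even a short coupling could leave female material, and it is untested whether external and natural specimens match across the proteome.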